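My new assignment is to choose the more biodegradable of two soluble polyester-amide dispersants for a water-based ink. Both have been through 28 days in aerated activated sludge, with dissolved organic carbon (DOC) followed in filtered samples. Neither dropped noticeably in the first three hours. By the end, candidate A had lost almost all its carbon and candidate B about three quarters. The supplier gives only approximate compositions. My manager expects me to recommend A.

Can I rank them on this? A might simply break into stickier pieces. Those would not have existed at three hours, and once bound to flocs they would be filtered out and scored as degraded.

I need each bottle to give me both oxygen consumption and starting and final DOC. I'll aerate sludge overnight, wash it, and combine 110 mg/L solids with 35 mg/L dispersant carbon. Replicates, blanks, reference and toxicity controls go into sealed, pressure-logged bottles with alkali CO₂ traps and surplus headspace oxygen, for 28 dark days at 23 °C.

Oxygen in grams is 32ΔPV/(8.314T), in pascals, cubic metres of headspace and kelvin. With the formulas uncertain, I'll divide blank-corrected uptake by each dose's measured chemical oxygen demand and multiply by 100. That percentage decides the ranking, once I have checked for nitrification, since these contain nitrogen.

Oxygen trailing DOC modestly just reflects new biomass. A wide gap with oxygen under 60% sends me to monomer tests and residue analysis. This effect is thinly documented, so I won't guess a discount for either candidate.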